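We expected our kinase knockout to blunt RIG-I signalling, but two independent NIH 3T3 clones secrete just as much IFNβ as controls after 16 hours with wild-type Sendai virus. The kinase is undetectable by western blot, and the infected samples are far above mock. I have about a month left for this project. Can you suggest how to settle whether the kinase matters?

The natural next move is to repeat the infection with more clones, but wild-type Sendai could hide a partial defect in every one. Spend the month varying the stimulus instead. Put established C- or V-deficient strains alongside your current virus at equal dose and time, adding Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Besides interferon and IRF3 dimers, assess NF-κB through IL-6 and IRF7 through early non-α4 IFNα transcripts. Such masking rests on thin evidence from one adaptor, so if everything stays normal, dispensability in these cells is a fair conclusion.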